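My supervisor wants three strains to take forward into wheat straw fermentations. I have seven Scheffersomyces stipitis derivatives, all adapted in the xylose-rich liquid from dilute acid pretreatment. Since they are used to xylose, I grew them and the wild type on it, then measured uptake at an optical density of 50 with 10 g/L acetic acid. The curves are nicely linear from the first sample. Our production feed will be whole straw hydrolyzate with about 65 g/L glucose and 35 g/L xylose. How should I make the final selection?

Your curves are linear from the first sample, which suggests that the cells were already induced when they met the acid. In your production feed, they will work through the glucose first and must then start xylose metabolism under stress. Even adaptation in xylose-rich liquid may improve this changeover, so a derivative that now trails the wild type could lead once it has to make it. That reversal has little evidence behind it and no established mechanism, but you can test for it directly.

First, raise each derivative and the wild type in paired defined media whose only difference is 50 g/L glucose or 50 g/L xylose. Keep both, because each can reveal improvements that the other misses. Harvest at a matching stage while sugar is still measurable, as glucose-depleted cells may already be losing repression. Wash without sugar and inoculate immediately at your usual density.

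Next, challenge both sets with 60 g/L xylose plus 0, 5, 10 or 15 g/L acetic acid, holding pH and aeration constant. Glucose-grown cells will probably suffer more as acid rises. An advantage that also appears at zero acid points to a generally better changeover.

Then divide the drop in xylose concentration by elapsed time and by mean biomass concentration. Start at inoculation and stop at a common time when all cultures still contain xylose. Keep any flat opening stretch, because that delay is part of what you are measuring. Note ethanol yields too.

Compare each derivative with the wild type within each inoculum sugar, and report its glucose-grown rate divided by its xylose-grown rate as a switching index. Check for a strain × preculture interaction before averaging across sugars. Should the orders conflict, your feed calls for the glucose-grown leaders.

Finally, verify those candidates in the straw hydrolyzate itself. Check uptake per litre alongside uptake per gram, since poor growth can cancel a high rate per cell.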